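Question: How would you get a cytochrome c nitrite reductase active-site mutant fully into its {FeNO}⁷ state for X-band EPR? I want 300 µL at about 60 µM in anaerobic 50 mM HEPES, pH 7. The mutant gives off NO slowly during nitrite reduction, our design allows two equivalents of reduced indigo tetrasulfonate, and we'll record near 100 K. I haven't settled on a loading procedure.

Best answer: You want to fill a site that empties itself, on a small budget for refilling. When a complex dissociates and each rebuilding consumes something scarce, formation soon does no better than match loss. Dissociation is reversible, though, so plenty of the departing partner in solution can keep the site occupied at no further cost.

In your tube, NO is what departs and electrons are what's scarce. Nitrite and dye alone will leave you at a third to a half of the possible signal. Freezing quickly won't rescue it, because mutants can take more than an hour to accumulate the nitrosyl, apparently waiting on release of the proximal ligand to pull an uphill reduction forward.

So reduce first, then flood the sample with an NO donor. Combine the enzyme with 2 mM nitrite and 120 µM reduced dye, and leave it for 30 minutes. Have 20 mM DEANO ready in anaerobic dilute NaOH, at pH 11 or higher, since neutralizing it starts the release. Add 27 µL to 273 µL of sample for 1.8 mM, starting the other components about 10% more concentrated to allow for this. Cap the tube, wait 60 minutes more for occupancy to approach full, and freeze anaerobically.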